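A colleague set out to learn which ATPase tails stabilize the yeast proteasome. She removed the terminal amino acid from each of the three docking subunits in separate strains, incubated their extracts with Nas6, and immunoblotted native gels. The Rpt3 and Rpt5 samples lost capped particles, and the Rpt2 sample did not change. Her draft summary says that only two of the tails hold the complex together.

That conclusion goes beyond what these alleles can show. A one-residue truncation does not reliably abolish an HbYX tail's contribution. It suffices to sensitize Rpt3 and Rpt5 mutants, whereas Rpt2 needs all three motif residues removed and then reacts more mildly. She should make that deletion, which leaves viable cells and workable amounts of 26S, and repeat the incubation beside wild type. Because the evidence for Rpt2 is largely qualitative, she should check carefully that doubly capped particles fall and free regulatory particle rises relative to untreated extract.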